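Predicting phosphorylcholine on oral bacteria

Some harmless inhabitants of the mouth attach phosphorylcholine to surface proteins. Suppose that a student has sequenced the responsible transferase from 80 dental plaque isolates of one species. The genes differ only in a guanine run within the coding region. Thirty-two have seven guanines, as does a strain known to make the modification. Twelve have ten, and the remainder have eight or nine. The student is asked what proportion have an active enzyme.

The answer requires three categories. Subtract the length with proven activity from each observed length. A difference of zero predicts ON. A difference not divisible by three predicts OFF, unless the frameshift falls late enough to spare the functional protein. Any other difference is recorded as "in frame" under frame and "unresolved" under function.

Ten guanines belong in this last category. Translation continues normally, but the enzyme gains a glycine, and even that small insertion can eliminate the modification. Counting these isolates as active could inflate the result. The student should report 32/80 to (32 + 12)/80, or 40% to 55%.

Sensitivity of this kind is documented for just one enzyme, so only an assay can close the gap. Examine several independent ten-guanine isolates by denaturing immunoblot or mass spectrometry, with active and frameshifted controls. Verify that each culture retains its tract length and makes the acceptor protein. Reclassify the length as ON for uniformly positive results or OFF for uniformly negative ones, and investigate other pathway genes if they conflict.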